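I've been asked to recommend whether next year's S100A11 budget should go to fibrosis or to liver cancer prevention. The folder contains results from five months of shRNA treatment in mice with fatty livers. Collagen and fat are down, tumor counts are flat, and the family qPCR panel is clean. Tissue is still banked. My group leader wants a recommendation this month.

Most people would fund fibrosis and drop prevention. But prolonged knockdown can lower S100A10 protein, unnoticed by qPCR or brief cultures. That loss eases fibrosis and encourages tumors in fatty liver, so it could skew my ranking twice. The evidence is slim, so I'll first blot both proteins in our treated and control tissue. If S100A10 is down, I'll request a rescue experiment before we drop prevention. I'll also budget for silencing S100A10 alone, because labs disagree about its effect on fat and I need the direction in our model.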